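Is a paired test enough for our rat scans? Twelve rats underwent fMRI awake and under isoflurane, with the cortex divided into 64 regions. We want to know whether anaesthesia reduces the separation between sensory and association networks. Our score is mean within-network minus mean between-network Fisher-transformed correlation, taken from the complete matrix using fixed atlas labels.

Yes, it is. Extra analyses become important when separation is measured as the range of a diffusion gradient. On a coarse atlas, retaining only 10% of connections and applying normalized angle can hide state effects, so one also plans cosine and higher-density runs.

Your score comes straight from the complete matrix, with no threshold or similarity kernel, so that concern does not apply. Subtract each rat's awake score from its isoflurane score, inspect the differences for outliers, and run your paired t-test. Report the mean change with its confidence interval.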